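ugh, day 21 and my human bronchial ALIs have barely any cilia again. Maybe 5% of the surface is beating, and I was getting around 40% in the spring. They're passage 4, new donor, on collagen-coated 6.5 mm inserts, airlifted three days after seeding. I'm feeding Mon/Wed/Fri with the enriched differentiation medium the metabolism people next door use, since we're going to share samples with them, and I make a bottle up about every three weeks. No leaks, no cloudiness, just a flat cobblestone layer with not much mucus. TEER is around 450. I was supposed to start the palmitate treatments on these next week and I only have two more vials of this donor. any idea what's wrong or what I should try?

My best bet is the medium, especially if you used something else in spring. Flat cobblestones with little mucus and few cilia suggest too little retinoic acid, which degrades in a bottle kept for three weeks. The enriched recipe may also not suit airway cells, so check its retinoic acid and EGF, since high EGF favours squamous differentiation. Make medium weekly, keep it dark and, for a homemade recipe, add fresh retinoic acid at each feed, usually 50 nM.

Ask whether they add acetate or citrate too. Around 5 mM of either can block mouse airway differentiation even with pH adjusted, possibly by restraining fatty acid oxidation. This may not hold in human cells, so if either is added, test fresh medium with and without it in the comparison below.

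Next likeliest is a donor that is slow or tiring by passage 4, followed by airlifting before full confluence.

Before thawing anything, split your current inserts between the present medium, a fresh batch with new retinoic acid, and your spring medium or PneumaCult-ALI. Keep the apical surface dry, with a weekly warm PBS wash. More mucus and beating within two weeks or so points to medium. Stain one insert now for FOXJ1 too, as plenty of positive nuclei would mean they're just late.

I'd postpone the palmitate, since you'd be treating a mostly undifferentiated epithelium. If nothing recovers, thaw one vial, freeze some back at the first split, and airlift at the earliest passage possible once fully confluent. Run the spring donor alongside if you can, and switch donors if only the new one fails.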